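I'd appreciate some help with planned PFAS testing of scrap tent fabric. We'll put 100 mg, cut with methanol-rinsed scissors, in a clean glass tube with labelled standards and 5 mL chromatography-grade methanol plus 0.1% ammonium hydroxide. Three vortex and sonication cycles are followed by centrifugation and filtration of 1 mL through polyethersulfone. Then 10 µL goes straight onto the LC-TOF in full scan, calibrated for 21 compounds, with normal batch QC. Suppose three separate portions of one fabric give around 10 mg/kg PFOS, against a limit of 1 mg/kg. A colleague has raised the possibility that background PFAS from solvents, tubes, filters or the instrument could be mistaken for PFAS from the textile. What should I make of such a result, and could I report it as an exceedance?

At 10 mg/kg, your 100 mg portion contains 1 µg of PFOS, giving about 200 ng/mL in the extract. Even the limit corresponds to 20 ng/mL. PFOS background from clean solvent, tubes, filters and the instrument is typically well below roughly 1 ng/mL, and you have no evaporation step to concentrate it. To make a compliant fabric read this high, contamination would have to add at least 180 ng/mL to all three extracts, which would be glaring in your batch blanks. The PFOS is coming from the fabric. With normal QC passing, report an exceedance at about ten times the limit, giving the mean and your measurement uncertainty.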